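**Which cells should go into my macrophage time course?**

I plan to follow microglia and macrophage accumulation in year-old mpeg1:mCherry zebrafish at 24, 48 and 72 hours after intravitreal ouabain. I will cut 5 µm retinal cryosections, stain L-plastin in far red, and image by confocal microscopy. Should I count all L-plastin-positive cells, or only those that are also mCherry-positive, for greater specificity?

**Best answer**

The usual objection to antibody counts is poor penetration, but that is hardly a concern in sections only 5 µm thick.

Look instead at the rule that a cell must pass an extra labelling test while its tissue is being destroyed. Injury can leave cells without their customary signal, and a strict rule then throws out members of the very population you want. Virologists meet this when infected cells fuse, die and stop fluorescing, so that the worst infections are recorded as no infection at all.

Your extra test is mCherry, and requiring it would make accumulation look weaker than it is. If the missing share changes between days, it could also distort the curve. Your dark cells need not be dying: they may be slow to turn the reporter on, or may have turned it down.

Count all the L-plastin-positive cells. Although the two labels agree in controls, many apparent macrophages lack mCherry at 24–72 hours. Score intact nuclei in three or four non-adjacent sections per fish, ignoring engulfed pyknotic ones, and report cells per 100 µm of retinal length. Get your specificity from neighbouring sections at each time point, where Mpx should reveal very few neutrophils and H&E should show irregular, vacuolated cells with ingested debris.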